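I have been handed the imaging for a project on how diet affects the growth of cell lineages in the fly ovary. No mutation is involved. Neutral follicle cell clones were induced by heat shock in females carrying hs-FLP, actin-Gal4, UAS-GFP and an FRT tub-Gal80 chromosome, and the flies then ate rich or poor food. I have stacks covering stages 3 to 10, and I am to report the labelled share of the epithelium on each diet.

Simply counting green cells assumes that each has lost Gal80. From stage 6, though, follicle cells that retain it can light up too, probably because actin-Gal4 outgrows its repression. In mutant work that makes strong defects look partial. Here it would inflate my lineages.

I will therefore stage everything first and base the comparison on stages 3 to 5.

The leak is only one laboratory's unquantified observation, so I want flies without FLP on both diets, with the same temperatures, staining and imaging. If their green fraction at a given stage is L and the experimental fraction is G, the real labelled share is about (G − L)/(1 − L). That is rough, as it assumes equal leakage and that all clone cells are green.

For firm late-stage numbers, I need new clones marked by loss of ubiquitin-driven nuclear RFP. Injured cells can lose markers and staining while looking healthy, so I will tease ovarioles apart with needles and fix before pipetting. I will also look for twin spots and inspect identically handled ovaries that cannot form clones.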